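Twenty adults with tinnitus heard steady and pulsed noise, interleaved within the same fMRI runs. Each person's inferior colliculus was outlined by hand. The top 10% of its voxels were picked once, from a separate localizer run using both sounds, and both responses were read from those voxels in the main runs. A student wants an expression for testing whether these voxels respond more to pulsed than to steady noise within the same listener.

A regional amplitude arises by averaging fitted coefficients over chosen voxels, so it reflects both the stimulus and the tissue sampled. For person i, condition c and voxel set V,

A(i,c) = 100 × mean coefficient for c in V / mean baseline in V.

Trouble arises when the two sides of a comparison sample tissue differently. Hand outlines may affect patients more than controls, and selection per condition may pick different voxels for each sound. Such comparisons call for varying outline and selection separately.

Here, each listener supplies both measurements from one independently chosen V, and no groups are compared. The tissue and baseline are identical on both sides, and noise in the main runs played no part in selection. Thus

d(i) = A(i,pulsed) − A(i,steady)

estimates the response difference in exactly the voxels the student asked about.

The ordinary paired analysis follows. With s as the standard deviation of the twenty differences,

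t = mean(d) / (s / √20),

on 19 degrees of freedom. Keep the existing outlines, check the differences for outliers, and report mean(d) ± 2.093 × s / √20 as the 95% confidence interval.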